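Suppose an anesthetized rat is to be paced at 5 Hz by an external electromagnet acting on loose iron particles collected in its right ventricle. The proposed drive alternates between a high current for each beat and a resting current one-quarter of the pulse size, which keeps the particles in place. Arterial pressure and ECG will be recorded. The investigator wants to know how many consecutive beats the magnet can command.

The current never reaches zero, so the particles are pulled toward the wall throughout the cycle.

**What will that do to pacing?**

It will nearly abolish capture, even though enough particles remain to pace. Retaining them by shrinking the gaps to 40 ms does the same. The count would therefore badly understate what the magnet can do.

**How should the coil be driven?**

After collection, deliver square pulses lasting 40 ms, separated by 160 ms at zero current. Use a low-coercivity core so that the field also vanishes. Score synchronized beats from pressure, since pulsing distorts the ECG. Most rats will follow for just 4–20 seconds.

**How could the investigator evaluate a much lower resting current, whose effect is unknown?**

Run it, then change to the brief pulses from zero with no new injection. Better capture means the resting current should go. If both fail, inspect the load, magnet position and field. Other outcomes settle nothing, because capture fades with time, and require separate, freshly loaded animals. Unless that comparison supports a resting current, pace without one and tolerate the particle loss.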